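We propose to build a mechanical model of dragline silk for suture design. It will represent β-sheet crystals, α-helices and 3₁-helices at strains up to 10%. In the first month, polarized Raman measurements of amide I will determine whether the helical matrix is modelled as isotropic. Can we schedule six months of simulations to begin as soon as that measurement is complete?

Colleague's review: The schedule rests on one observable standing for two constituents. A composite reading understates a property whenever one constituent lacks it or shows its reverse. For example, fatty acid synthesis in trypanosomes can escape detection by carbon-13 labelling, probably because abundant unlabelled lipid drowns out the new material.

Here the second constituent could actually subtract. Axial α-helices give an amide I polarization near +0.7, and axial 3₁-helices near −0.7, both at about 1658 cm⁻¹. Their cancellation is the suspected reason that one silk looks random in this band. If yours does likewise, you could spend six months simulating an isotropic matrix that is really oriented.

Add a checkpoint before committing the computing time. Fit both polarizations across 1150–1750 cm⁻¹ and evaluate the helical bands at 1266, 1241 and 1416 cm⁻¹, allowing for sheet signal at 1241. If 1266 and 1416 are polarized, model oriented helices, exploring a range of alignments because these spectra cannot fix the degree. Adopt random helices only if all three bands join amide I near zero, with small uncertainties.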